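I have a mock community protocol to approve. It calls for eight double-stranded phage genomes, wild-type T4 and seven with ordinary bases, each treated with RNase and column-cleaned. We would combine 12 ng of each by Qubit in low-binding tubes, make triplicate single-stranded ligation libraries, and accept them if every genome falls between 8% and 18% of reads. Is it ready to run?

The acceptance window assumes equal inputs, and my only evidence for those is one detector applied to different chemical forms. Detection usually depends on some local feature, so a variant can be plentiful and still give little signal. I remember that brain sections negative with a sensitive metal stain often contain metal by mass spectrometry, probably because the stain responds only to certain deposits.

My odd form is T4, whose cytosines are hydroxymethylated and glucosylated. If the dye responds weakly, I'll add too much and could reject three sound libraries.

Would the library lose the extra anyway? With multiple displacement amplification T4 would almost vanish, but ligation recovers it fairly well. Since Qubit apparently reads it about threefold low, I would really be mixing 36 ng with 84 ng of everything else. That predicts around 30%, far outside the window.

I'll amend the protocol first. We'll read all eight cleaned stocks by absorbance as well, and check whether T4's absorbance-to-Qubit ratio stands well above the rest. If so, we'll pool by absorbance, and loosen T4's lower limit to allow for a remaining library penalty of perhaps twofold.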